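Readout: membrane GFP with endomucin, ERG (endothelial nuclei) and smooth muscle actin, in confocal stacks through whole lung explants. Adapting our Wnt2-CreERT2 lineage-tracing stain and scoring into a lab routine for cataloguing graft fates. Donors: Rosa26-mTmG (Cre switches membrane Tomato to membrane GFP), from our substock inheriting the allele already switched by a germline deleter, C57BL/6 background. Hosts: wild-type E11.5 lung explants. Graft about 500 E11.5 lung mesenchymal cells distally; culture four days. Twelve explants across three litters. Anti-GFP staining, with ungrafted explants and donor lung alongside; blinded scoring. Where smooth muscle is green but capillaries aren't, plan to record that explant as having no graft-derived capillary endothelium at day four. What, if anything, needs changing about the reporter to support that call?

The proposed call rests on an absence, so the reporter must be able to reveal graft-derived endothelium as reliably as graft-derived smooth muscle. Green muscle establishes that the graft survived, but does not by itself establish that a donor endothelial cell would be visible.

The first possible asymmetry is recombination. In Wnt2-CreERT2 tracing, an unlabelled capillary may descend from cells that lacked the driver or escaped tamoxifen. These donors, however, inherit an already switched allele. Every grafted cell carries the GFP configuration, including any endothelial precursors in the mesenchymal preparation, so neither Cre activity nor a delay in switching can bias the result.

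Expression is a separate matter, since a nominally ubiquitous reporter can be brighter in muscle than elsewhere. Yet the CAG-driven mTmG allele is expressed in embryonic endothelium, and anti-GFP staining reduces dependence on native brightness. More decisively, donor lung is stained alongside. All its capillaries should be green, so weak expression in that particular cell type would be evident. Four days of culture will not dilute the label away, because it is genetically encoded and continually made.

The remaining concern is optical. Capillary walls are thin, and signal weakens with depth in whole mounts. A membrane label suits such cells, which have much surface and little cytoplasm, while endomucin and ERG show whether vessels are being stained and resolved at a given depth. A green pericyte wrapped around a host vessel could be mistaken for endothelium, but ERG lets the scorer ask whose nucleus the green membrane encloses, and that mistake would in any case create a false positive rather than a false absence. Ungrafted explants define background, and blinded scoring of complete stacks avoids missing a small patch between sections.

A graft of 500 cells might contain few endothelial progenitors, or their descendants might be lost before fixation. Either would undermine a claim that the mesenchyme cannot make endothelium, but the proposed record concerns only what is present in that explant at day four.

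The reporter and existing controls support a call of that scope. No change is needed, and the routine should proceed as planned.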